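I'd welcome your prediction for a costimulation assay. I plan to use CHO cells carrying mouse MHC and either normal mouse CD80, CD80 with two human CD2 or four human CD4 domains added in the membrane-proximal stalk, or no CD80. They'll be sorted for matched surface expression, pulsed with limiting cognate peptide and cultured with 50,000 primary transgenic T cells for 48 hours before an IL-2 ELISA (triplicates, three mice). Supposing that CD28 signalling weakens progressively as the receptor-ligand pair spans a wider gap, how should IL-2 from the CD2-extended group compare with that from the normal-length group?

The CD2-extended group should make less IL-2 than the normal-length group. I would expect the overall order to be normal CD80, then CD2-extended, then CD4-extended, with no CD80 at or near the bottom.

A normal CD28-CD80 pair spans roughly 14 to 15 nm, about the same as the TCR bound to peptide-MHC. Two CD2 domains add roughly 7 nm, so on your assumption each engaged CD28 will signal less effectively. IL-2 depends strongly on costimulation when peptide is limiting, which makes this a good condition for seeing the loss. Since the weakening is progressive, the shorter insert should retain some activity, although the size of the drop cannot be predicted.

Could the insert simply weaken binding to CD28 and mimic a length effect? It would have to distort or cover the binding surface, which lies on the membrane-distal IgV domain. Your insert sits in the stalk, with the whole IgC domain between it and that IgV domain, and Ig domains generally fold as independent units. The CD2 domains should therefore lift an intact binding site farther from the membrane. Sorting for matched expression also deals with any difference in how well the constructs reach the surface, so I would keep the prediction.

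Average the triplicates and compare the groups within each mouse, since absolute IL-2 output will probably vary between animals more than the ranking does.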